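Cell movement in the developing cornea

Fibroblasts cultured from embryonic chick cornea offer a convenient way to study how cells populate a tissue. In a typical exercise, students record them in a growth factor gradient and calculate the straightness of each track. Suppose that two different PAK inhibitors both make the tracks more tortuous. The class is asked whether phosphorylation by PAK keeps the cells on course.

An immediate yes overlooks what inhibited PAK can still do. In fibroblasts it seems to gather as a scaffold that overactivates PI3K, an effect common to distinct inhibitors and kinase-dead mutants. Evidence differs among laboratories, and phospho-AKT declines in some cancer lines, so first assess phospho-AKT and cortactin rings in the chick cells. Next, measure the straightness gained from the gradient under vehicle, PAK inhibition, PI3K inhibition and both. If PI3K inhibition alone spares that gain, and co-treatment restores it while PAK stays blocked, the response can occur without PAK catalysis.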